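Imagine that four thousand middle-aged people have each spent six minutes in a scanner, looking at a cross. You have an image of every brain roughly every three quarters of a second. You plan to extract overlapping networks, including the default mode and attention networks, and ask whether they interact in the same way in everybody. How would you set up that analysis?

Most of you would request a couple of dozen networks, to spare those six minutes. But the default mode network is like a choir singing several parts, and you have allowed it one melody. That merging probably invents connections, and different ones in different people.

So run stochastic PROFUMO at 25 modes, then at 100 and 150. You keep the choir and gain overlapping modes for its sections. In a cohort this big, expect sparser connections and severalfold better agreement, even from six minutes.

Now, did you actually get those modes? Count them, for the group and for individuals, ignoring empty maps and artefacts. Classic PROFUMO can leave you forty or so, and newer software alone may not rescue you. Smooth evenly to about 5 mm FWHM, and skip each subject's SVD reduction.

Then take partial correlations, starting with a Tikhonov parameter of 0.01, apply atanh, and correlate people's upper triangles. Could the prior be making everyone agree? Partly, perhaps, so repeat without it and see whether half-scans still identify people. Pick your final model by cross-validated prediction of a spare trait.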